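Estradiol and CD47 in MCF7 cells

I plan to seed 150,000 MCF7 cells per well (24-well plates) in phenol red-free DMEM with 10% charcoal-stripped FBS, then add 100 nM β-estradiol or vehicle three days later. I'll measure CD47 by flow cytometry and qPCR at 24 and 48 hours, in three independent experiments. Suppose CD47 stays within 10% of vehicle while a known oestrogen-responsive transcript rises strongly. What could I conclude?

The obvious reading is that estradiol does not appreciably regulate CD47 in these cells over this period. The responsive transcript shows that the hormone was active and the receptor was signalling, and 100 nM is a saturating dose. Measuring both mRNA and surface protein strengthens the result, because a transcriptional response should appear by qPCR even if the protein turns over slowly.

One might wonder whether the 10% serum is already influencing CD47 and hiding a response. Stripped serum still contains growth factors and traces of steroid, so it could help set the baseline. However, vehicle and treated wells share that serum, so a baseline shift alone would not erase a difference between them. To mask an effect, it would have to either activate the oestrogen receptor almost fully or hold CD47 at a limit through another pathway. The first is ruled out by the strong rise in your control transcript, which shows that three days in stripped, phenol red-free medium left plenty of room to respond. The second would require CD47 to be pinned at its maximum or minimum by ordinary culture medium, and nothing here suggests that. Serum proteins also bind some estradiol, but at 100 nM the free hormone remains well above what the receptor needs.

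The straightforward reading therefore holds. Report the treated-to-vehicle ratio and its confidence interval at each time point, using the three independent experiments as your replicates, since their spread determines how small an effect you can exclude. If they agree closely, you can conclude that 100 nM estradiol produces no substantial change in CD47 mRNA or surface protein in hormone-deprived MCF7 cells at 24 or 48 hours, despite an intact oestrogen response.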